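Two humps in a histogram of pairwise DNA differences may record two population expansions. A dating model that permits only one tends to follow the dominant hump, and can still pass its fit test. Sites with the same history then receive very different dates.

In fluorescence-guided surgery, stray lamp light can make a spectrum's background climb with wavelength. If the fit permits only a falling background, that light spills into the residuals and the tumour-marker estimate, widening its uncertainty and probably understating weak signals.

In both cases, a restriction on one part of the model distorts another.

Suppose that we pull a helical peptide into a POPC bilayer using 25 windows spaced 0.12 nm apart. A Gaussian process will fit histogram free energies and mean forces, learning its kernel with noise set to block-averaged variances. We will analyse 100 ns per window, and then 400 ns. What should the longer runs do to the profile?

Start by asking what the fit is forbidden to change. Whatever that setting cannot explain must be accommodated by something adjustable.

| Case | Imposed | Left out | Distorted |
|---|---|---|---|
| DNA | One expansion | Second peak | Date |
| Surgery | Falling background | Stray light | Marker estimate |
| Peptide | Sampling noise only | Kernel mismatch | Length scale |

Quadrupling the runs cuts sampling variances roughly fourfold, but leaves kernel mismatch intact. Where mismatch matters, these fits shorten their length scale to chase it. The profile may therefore stay rough or get rougher, inviting us to mistake artefacts for newly resolved detail.

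Unlike a stray-light slope, the missing contribution needs no shape of its own. Let the noise cover it by inferring one variance for all histogram values and one for all mean forces. Sample both with the length scale and amplitude, using broad priors on the logarithms, and average the resulting profiles. Expect inferred noise above the block estimates, and inspect any length scale far below 0.12 nm.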